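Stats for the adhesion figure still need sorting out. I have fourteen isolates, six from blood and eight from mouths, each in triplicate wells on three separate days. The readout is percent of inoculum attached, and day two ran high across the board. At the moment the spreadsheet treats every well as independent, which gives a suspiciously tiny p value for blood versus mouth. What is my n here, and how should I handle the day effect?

Your n is fourteen isolates, six blood and eight oral. Wells and days improve each isolate's estimate, but counting all 126 wells as independent is what shrinks your p value.

Average the triplicates, then average the three days to give one value per isolate, and compare six against eight with Welch's t test. Because every isolate was run every day, the high second day affects both groups equally and cancels from the comparison, so keep it. If it raised values proportionally, log-transform the daily means first and report a ratio. Plotting each isolate as a line across days will show you which scale makes the lines more nearly parallel.

To model the day explicitly, fit a mixed model to the 42 daily means, with source and day as fixed effects and isolate as random. In R, with lmerTest loaded, that is lmer(adhesion ~ source + day + (1|isolate)). It should give much the same answer, and is the better choice if any runs are missing. Avoid dividing by a reference strain, which adds that strain's noise to everything.

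In the figure, show one dot per isolate, and report the group difference with its 95% confidence interval. If significance disappears, that interval tells readers how large a difference remains plausible, since fourteen isolates can only reliably detect a big one.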